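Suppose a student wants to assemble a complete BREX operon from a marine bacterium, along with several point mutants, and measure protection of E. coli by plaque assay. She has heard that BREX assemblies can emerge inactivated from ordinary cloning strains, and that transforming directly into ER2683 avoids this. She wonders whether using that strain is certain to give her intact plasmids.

A plaque count reflects the whole operon, so an unnoticed inactivating mutation anywhere in it can make a harmless edit appear to abolish defence.

**1. Is ER2683 certain to work?**

No. BrxL-mutant assemblies of the Acinetobacter sp. 394 operon on pACYC can be consistently broken from DH10B yet intact from ER2683. The host is the best bet, but this is practical experience without a matched comparison, and fragment or assembly quality could also be responsible. For her marine operon, it is a reason to check.

**2. How could she trace repeated failures?**

She should divide one assembly between her cloning strain and ER2683, do likewise with a verified wild-type plasmid, and fully sequence several clones from each transformation. Damage in just one strain implicates that host. Damage in the assembly alone, in both strains, implicates the fragments or her mutation.

**3. What should she do first?**

She should confirm that a host keeps her wild-type operon intact and protective, then transform the mutant assemblies straight into it and assay only clones sequenced from end to end.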